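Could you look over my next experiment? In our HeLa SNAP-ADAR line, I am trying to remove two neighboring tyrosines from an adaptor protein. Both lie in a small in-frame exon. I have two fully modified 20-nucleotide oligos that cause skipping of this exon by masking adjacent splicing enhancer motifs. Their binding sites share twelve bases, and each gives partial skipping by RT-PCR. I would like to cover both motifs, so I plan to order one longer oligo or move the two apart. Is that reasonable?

Your redesign is reasonable, and I would proceed with it.

Overlap can be a false alarm with short SNAP-ADAR editing guides. They appear to make a lasting change and then leave, so two can act on the same transcript in turn, and mixing the existing guides is the first thing to try. Your oligos work by masking enhancer motifs, and the editor in these cells plays no part in that. A motif is masked only while its oligo remains bound. With twelve bases in common, the two cannot both pair fully with one transcript, and the first leaves no mark when it departs.

Here is the plan.

1. Map both motifs and design one oligo spanning them, within the practical length for your chemistry. If space permits, also design a pair with no shared target bases.
2. Screen the candidates for self-structure, pairing with each other and close matches to other transcripts.
3. Titrate each new oligo alone. Moving a binding site by a few bases can change its activity considerably, so your earlier validation will not carry over.
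4. Compare the spanning oligo, the separated pair and each original oligo. Equalize the total dose with a non-targeting oligo of the same chemistry, and include that control alone.
5. Harvest at your established time and run RT-PCR from the flanking exons, keeping amplification below saturation. Calculate skipped/(skipped+included) using molar amounts, which means correcting for product length if you use an intercalating stain.
6. Sequence the skipped product to confirm the junction, and check cell viability.
7. Repeat the best condition in independent transfections, then confirm the shorter protein after allowing time for turnover.

Choose the simplest design that gives enough skipping. Delivering the original oligos on different days would not help them bind together, because both motifs must be covered while the splicing decision is being made.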